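Dear colleague,

Reading a biofilm plate in haste, you might decide that a nutrient did nothing because the total stain hardly rose. Yet the layer on the bottom of each well could have thickened considerably, hidden by a much heavier ring of bacteria where liquid meets air.

Psychologists can lose an effect the same way. When a real hand and a rubber one are stroked together, swapping in a wrong-sided rubber hand reduces the sense of owning it, while touch apparently stays duplicated. A combined questionnaire score waters down the difference. Each summary lets a quiet component muffle a responsive one.

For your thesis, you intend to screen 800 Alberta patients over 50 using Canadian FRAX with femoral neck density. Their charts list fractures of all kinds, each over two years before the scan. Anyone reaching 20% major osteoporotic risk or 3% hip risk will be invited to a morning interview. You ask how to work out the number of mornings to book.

Your count depends on a calculator that gives every fracture history the same "yes". Patients with vertebral or multiple fractures correspond to the bottom layer and the ownership rating, and the other patients muffle their extra risk. You would book too few mornings and omit eligible people. You can't take the calculator apart as you would a questionnaire, so use the corrections established from follow-up.

First count each patient's distinct, clinically diagnosed low-trauma fractures, omitting skull, neck, hands, ankles and feet. Run FRAX as usual. With two or more, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. With one clinical vertebral fracture, apply just the 1.3. A lone hip or other fracture stays as calculated. Someone with multiple fractures at 17% and 2.0% thus moves to 22.1% and 3.4%, and qualifies. Count your invitations only after making these adjustments.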